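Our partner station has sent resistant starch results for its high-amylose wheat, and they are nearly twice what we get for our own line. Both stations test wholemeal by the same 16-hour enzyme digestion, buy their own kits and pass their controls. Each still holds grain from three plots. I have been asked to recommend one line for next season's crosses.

I cannot rank these yet. Two pancreatic α-amylase lots with identical labelled activity can produce a gap this large on the same wholemeal, while controls and purified starch stay steady. How often that happens is unknown, so I have to test it.

I will request their enzyme lot number and grain, mill all six samples alike, and assay them together on a dry-weight basis with one reserved lot. Stored normal and high-amylose wholemeals will accompany the kit controls.

Then comes the essential repeat with another lot, changing nothing else. Flours can shift unequally, so even my side-by-side advantage might shrink to almost nothing.

Across several runs, I will average each flour's ln(lot B/lot A) and exponentiate the mean and its confidence limits. Only matching factors would justify a single conversion between those lots. If the lots disagree, I will report each and recommend a winner only if both support it. Starch purified from the same grain, tested with both lots, can show whether the flour matrix is involved, but cannot stand in for the wholemeal.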